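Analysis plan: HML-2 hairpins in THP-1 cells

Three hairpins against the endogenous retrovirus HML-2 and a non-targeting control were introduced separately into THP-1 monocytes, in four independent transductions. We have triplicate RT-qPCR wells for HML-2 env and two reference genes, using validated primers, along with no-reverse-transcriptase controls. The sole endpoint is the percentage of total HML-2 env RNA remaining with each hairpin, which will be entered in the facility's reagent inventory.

A hasty result based on raw env Ct values would mistake differences in RNA input for knockdown, and counting wells as replicates would overstate its precision. Standard relative quantification, done per transduction, handles both.

A further concern arises when a retroviral knockdown is used to explain a phenotype such as interferon production. Families with no match to the hairpin may also fall, possibly through reduced signaling to their promoters, so they must be measured before the target gets the credit. Here the endpoint is the target's own RNA. Its measured level stands whatever other families do, so the usual analysis is sufficient.

1. Inspect the no-reverse-transcriptase controls, because genomic HML-2 copies also amplify. Require no signal or a gap of at least five cycles from the matching sample. Repeat DNase treatment and measurement for samples that fail.
2. Confirm that the reference genes are stable across constructs and that amplification efficiencies are close to 100%.
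3. Average the technical wells. For each sample, calculate ΔCt as the env Ct minus the mean of the two reference Ct values.
4. Within each transduction, calculate ΔΔCt as the hairpin's ΔCt minus the non-targeting control's ΔCt.
5. For each hairpin, take the mean and standard deviation, s, of the four ΔΔCt values. The 95% confidence interval is the mean ± 3.18 × s/√4.
6. Convert the mean and both limits to percentage remaining with 100 × 2^(−ΔΔCt). The upper ΔΔCt limit gives the lower percentage.
7. Report all three hairpins with their intervals, without treating small differences as a firm ranking.

Each inventory entry will give the cell line, harvest time, primer pair and percentage of total env RNA remaining. No additional retroviral families need to be assayed to complete it.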